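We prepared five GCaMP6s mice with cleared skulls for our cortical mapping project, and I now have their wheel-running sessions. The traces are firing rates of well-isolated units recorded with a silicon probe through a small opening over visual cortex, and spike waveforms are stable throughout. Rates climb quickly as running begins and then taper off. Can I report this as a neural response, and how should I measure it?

Yes, you can. A quick rise and slow fall would need a matched GFP control if you had measured green fluorescence through the cleared skull, because changing light absorption by blood can produce that shape and may survive 405 nm correction. Your traces count electrically recorded spikes, so that optical effect cannot enter them.

Align spikes to running onset, bin them, and subtract each unit's resting rate. Average the early and late changes, and obtain confidence intervals by resampling mice and then units. Report the result as a change in firing.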